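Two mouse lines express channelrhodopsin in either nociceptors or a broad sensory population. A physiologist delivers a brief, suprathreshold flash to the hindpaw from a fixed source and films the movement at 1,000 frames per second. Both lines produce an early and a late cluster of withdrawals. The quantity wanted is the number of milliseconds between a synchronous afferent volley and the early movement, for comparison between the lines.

The requested delay starts from a synchronous volley, which is exactly what a flash supplies. The appropriate measurement follows from writing observed latency as

L = R + C + M,

where R is the time light takes to recruit afferents, C covers conduction and central processing, and M is the time needed to move the paw.

A strong, abrupt stimulus makes R short and nearly constant, so L approximates C + M with a small offset. With rising light, I(t) = kt, a fiber with threshold q is recruited at roughly q/k. Fibers then join at different times, and there is no single volley to time from.

Synchrony becomes a problem when the aim is to judge whether lines respond alike overall, because it can mask differences in delay and variability that ramps reveal. Here synchrony defines the quantity, so pulses are sufficient.

Subtract light onset from movement onset, split the histogram at its trough, and compare per-mouse medians of the early cluster. Report the late cluster and both proportions separately, noting that the latencies include spike initiation.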